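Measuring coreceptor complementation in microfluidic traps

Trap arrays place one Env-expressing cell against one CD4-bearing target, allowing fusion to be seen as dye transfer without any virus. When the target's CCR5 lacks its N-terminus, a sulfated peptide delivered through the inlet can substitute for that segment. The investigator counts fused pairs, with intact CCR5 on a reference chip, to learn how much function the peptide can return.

The usual approach is to run the chip at 37°C, where Env probably inactivates before assembly finishes. Engaging truncated CCR5 apparently takes hours and proceeds only with peptide bound, so a cool preincubation with late peptide also falls short. Instead, perfuse 200 μM peptide from pairing onward. Keep the chip for two hours at the warmest temperature that prevents fusion, about 27°C, then for two hours at 37°C. Use 18°C only for the intact reference's hold, because truncated CCR5 engages poorly there. Evidence across Envs is thin, so confirm the gain against late-peptide and 37°C-only chips.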